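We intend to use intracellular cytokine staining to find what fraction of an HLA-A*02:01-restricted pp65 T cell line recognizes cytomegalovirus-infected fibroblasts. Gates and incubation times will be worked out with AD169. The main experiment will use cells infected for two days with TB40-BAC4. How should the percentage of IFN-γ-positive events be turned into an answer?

A cell stains specifically only if it is capable of responding and its target stimulates it enough. Approximately, then, P = B + F × R, where P is the positive fraction, B is background, F is the capable fraction, and R is the share of those cells that the targets trigger.

Uninfected targets supply B. Saturating peptide brings R near one, supplying F. Therefore R ≈ (P on infected targets − B) / (P on peptide-loaded targets − B).

Because R depends on the targets, AD169 cannot supply it for another strain. Indeed, pp65 clones of this restriction that recognize AD169 can secrete only background IFN-γ when introduced 48 hours after TB40-BAC4 infection. That is known for supernatants, and findings vary by laboratory: engineered effectors in continuous co-culture respond to TB40.

For staining, begin by measuring R yourself. Run uninfected, peptide-loaded, AD169 and TB40-BAC4 targets, adding your line at infection or at 48 hours, with equal virus doses and equal secretion-blocking periods. Adopt a schedule only if TB40-BAC4 lifts P clearly above B, and report the fraction for that strain and schedule.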